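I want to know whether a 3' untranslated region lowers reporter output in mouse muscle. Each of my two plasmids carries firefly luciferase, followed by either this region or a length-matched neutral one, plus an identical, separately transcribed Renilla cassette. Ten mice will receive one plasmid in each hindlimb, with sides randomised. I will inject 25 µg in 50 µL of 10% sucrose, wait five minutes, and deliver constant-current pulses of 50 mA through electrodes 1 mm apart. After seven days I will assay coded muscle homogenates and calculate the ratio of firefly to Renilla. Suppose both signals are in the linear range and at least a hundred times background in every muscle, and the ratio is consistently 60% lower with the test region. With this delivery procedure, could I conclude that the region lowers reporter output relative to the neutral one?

For delivery to create your difference, it would have to lower firefly relative to Renilla, and do so more for one plasmid than the other. Electroporation certainly varies from muscle to muscle, but both of your reporters travel on the same molecule. A leg that takes up half as much DNA loses both signals together, leaving the ratio about the same. Randomised sides and coded samples also protect you against favouring one construct during injection or measurement.

The sucrose and the pulses are worth considering together. Ten per cent sucrose is roughly isotonic but conducts poorly, so a constant-current device may raise its voltage to deliver 50 mA. Across only 1 mm, that could produce a strong local field, injuring some fibres and transfecting a small patch. Had this left little expression, background could distort your ratios. You have stipulated linear signals at least a hundred times background in every muscle, however, so background contributes about 1% at most and cannot explain a 60% fall.

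Could injury change the ratio itself? Inflammation and regeneration might affect the two promoters differently, but both legs receive the same promoters and the same treatment, so that effect is shared. Regenerating fibres can also contain different microRNAs and RNA-binding proteins from resting ones, which might alter how strongly your region acts. That would still be a real effect of the region, although its size might differ in undisturbed muscle.

Your wording also avoids the claims this assay cannot support. It does not say whether the message is less stable, processed differently or translated less, and it names the length-matched neutral sequence as the comparison. A consistent reduction this large across ten paired animals is very unlikely to be chance.

So yes, you could confidently conclude that the region lowers normalised reporter output relative to the neutral one in electroporated mouse muscle at seven days. I would keep the delivery procedure you have.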